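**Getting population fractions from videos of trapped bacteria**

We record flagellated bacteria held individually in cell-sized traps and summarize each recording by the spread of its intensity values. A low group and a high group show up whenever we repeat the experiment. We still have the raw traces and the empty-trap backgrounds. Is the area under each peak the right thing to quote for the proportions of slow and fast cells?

**Accepted answer**

Only if cells keep to one level. In tight traps, the same bacterium can move vigorously, slow down for a long stretch, and recover. Your low peak can therefore contain capable swimmers, and repeating the experiment repeats the overcount.

Plot each cell's rolling standard deviation over about 5 seconds, normalized by the empty-trap standard deviation. If two levels emerge, draw a boundary between them and see who crosses it. Quote the proportions that stay low, stay high, and switch, with the observation time. Give the share of time spent low as its own quantity.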